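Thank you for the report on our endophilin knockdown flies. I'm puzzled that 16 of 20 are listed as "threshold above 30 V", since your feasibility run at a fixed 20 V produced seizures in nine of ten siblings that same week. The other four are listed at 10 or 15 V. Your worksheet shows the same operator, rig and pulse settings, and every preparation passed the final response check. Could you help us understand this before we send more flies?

The most likely explanation is our threshold procedure, so please don't interpret those 16 flies as having high thresholds, and hold the next shipment for now. We should have listed them as "no seizure during the ascending series".

The feasibility flies received 20 V directly, whereas threshold testing steps each fly up through lower voltages. Trains that fail to trigger a seizure appear to suppress later ones, even five minutes apart, and more in some genotypes than others. Impaired vesicle recycling might make your knockdown especially prone, though that mechanism is untested. Suppression fits your results: four flies seized early, and none of the rest did at 20 V or above, although 20 V worked in nine of ten siblings. The final response check shows that the motor pathway still conducted, but would not detect this suppression.

To confirm it, we suggest randomizing knockdown siblings and matched controls between the full series and just 20, 25 and 30 V, about 20 per group, with equal time mounted. If most knockdowns seize with the high start but few with the full series, the procedure is responsible. If both fail, we would compare the batches for age, sex, rearing temperature, recovery from anesthesia and time mounted.

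If confirmed, we should amend the report to give the fraction seizing under each schedule. If you also need thresholds, we would use one train per fly, at perhaps 5, 10, 15, 20 and 30 V, to estimate the voltage at which half seize. That needs about 50 flies per genotype, including matched driver-only and RNAi-only controls, which may need higher voltages. Only the confirmation batch is needed first.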